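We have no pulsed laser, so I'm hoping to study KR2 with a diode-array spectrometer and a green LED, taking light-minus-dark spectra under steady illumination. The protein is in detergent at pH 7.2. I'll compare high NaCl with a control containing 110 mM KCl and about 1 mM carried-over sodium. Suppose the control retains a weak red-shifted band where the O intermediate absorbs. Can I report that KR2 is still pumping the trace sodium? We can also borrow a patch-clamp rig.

That band alone would not support the claim, because your control salt may contribute to it. In flash photolysis of KR2 in detergent at pH 7.2, O can barely be seen in 1 mM NaCl, but gives a small signal once 110 mM KCl is there too. Your illumination is different, and not every lab sees the same thing, so test for the effect on your own setup.

1. Fix the sodium concentration. Exchange the protein thoroughly into 1 mM NaCl and 50 mM Tris-HCl at pH 7.2, with your usual detergent, so that carry-over no longer sets the level.

2. Split the sample and include 110 mM KCl in one half only. Keep final sodium, pH and protein concentration equal. This pair is the most important change to your plan.

3. Record light-minus-dark spectra from both at the same LED intensity and exposure. Subtract the potassium-free spectrum from the KCl spectrum. What remains tells you how much of the band depends on adding KCl, though not the reason.

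4. To probe whether the cation matters, try a third sample with 110 mM N-methyl-D-glucamine (NMG) chloride in place of KCl and everything else matched. NMG is bulky and is not transported. If the band is reproducibly larger in KCl, that would point to a cation-specific effect.

5. Keep your high-NaCl sample. The simple swap remains a reasonable way to show that a large band needs sodium.

6. Test pumping electrically, since the size of O is no measure of transport. Express membrane-targeted eKR2 in mammalian cells, where unmodified KR2 gives negligible currents. Record photocurrents under whole-cell voltage clamp and vary the pipette solution, which feeds this outward pump, using NMG to replace sodium.

Report the band as an absorption change in a stated buffer, and book the patch-clamp rig to answer the pumping question.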